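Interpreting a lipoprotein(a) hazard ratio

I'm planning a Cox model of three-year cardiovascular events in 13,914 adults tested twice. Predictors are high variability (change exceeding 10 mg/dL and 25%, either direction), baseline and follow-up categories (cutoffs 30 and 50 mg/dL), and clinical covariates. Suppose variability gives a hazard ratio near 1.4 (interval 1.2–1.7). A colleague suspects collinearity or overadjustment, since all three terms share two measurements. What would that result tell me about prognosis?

Collinearity would matter if the categories nearly determined variability, but they don't. A change from 60 to 90 mg/dL is highly variable without changing category, while 48 to 52 changes category without being highly variable. Collinearity also mainly widens intervals, and 1.2–1.7 already includes that cost. Overadjustment would matter if you wanted a total causal effect that ran partly through the later level. For prognosis, holding both categories fixed asks exactly whether variability adds information to them.

The result would mean that, among twice-tested patients with the same categories and clinical covariates, high variability marks a roughly 40% higher hazard of cardiovascular events over three years, plausibly 20% to 70%.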